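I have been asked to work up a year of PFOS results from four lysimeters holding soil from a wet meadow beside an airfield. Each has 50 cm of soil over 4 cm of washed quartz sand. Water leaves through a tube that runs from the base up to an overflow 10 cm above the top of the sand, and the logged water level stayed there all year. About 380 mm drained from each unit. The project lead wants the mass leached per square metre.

These numbers arise as rain picks up PFOS in the soil and carries it through the sand to the bottle, so they reflect soil release only if the sand passes it on. A drained bed might not. Its air-water interfaces can delay PFOS by very roughly 65 mm of drainage per centimetre, which would take up most of this year's flow.

But the water stood 10 cm above this sand throughout. The bed was submerged, so it never developed the extensive interfaces of drained sand, and quartz itself sorbs little. What remains is ordinary displacement of pore water. Taking a porosity of 0.4, the bed holds about 16 mm, which is small beside 380 mm.

I will therefore do the usual calculation. For each collection I multiply concentration by volume, then sum over the year and divide by the lysimeter's cross-sectional area. I will report the mean and spread of the four units, along with the water level at which they ran. The sand needs no retention correction.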